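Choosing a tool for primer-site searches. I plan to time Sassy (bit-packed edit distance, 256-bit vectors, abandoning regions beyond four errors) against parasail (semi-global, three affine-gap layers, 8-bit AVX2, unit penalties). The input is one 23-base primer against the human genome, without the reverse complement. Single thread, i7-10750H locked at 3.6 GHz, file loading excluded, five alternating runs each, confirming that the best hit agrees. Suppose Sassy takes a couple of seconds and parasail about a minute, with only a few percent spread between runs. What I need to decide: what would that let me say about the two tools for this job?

Let's convert the times first. Over about 3.1 billion bases at 3.6 GHz, two seconds is roughly 2.3 cycles per base, and a minute is roughly 70. With loading excluded and the clock fixed, that gap reflects computation.

Now we ask what parasail's methods were built for. Vectorised alignment, especially the striped layout, grew up on protein queries hundreds of residues long, which fill many vectors and spread the overhead of each column. Our 23 bases do not fill even one 32-lane vector, so gap corrections and bookkeeping dominate. We get only about 1.2 billion cells per second, well below what parasail can reach on longer queries. It also maintains three layers where unit costs need one, and computes every row while Sassy abandons hopeless regions. That would undermine a general claim about the tools, but a short primer with few errors is our actual job. Another parasail kernel might narrow the gap, though it is very unlikely to recover thirtyfold.

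Could 8-bit scores overflow along a chromosome? With the genome's ends free and the whole primer aligned, scores stay within roughly 23 of zero, however long the text. That fits comfortably, and agreement on the best hit helps confirm the end-gap settings.

We could therefore say that Sassy is about thirty times faster than this parasail configuration for a single-strand, single-thread search of a 23-base primer at up to four edits on this processor, and choose it for the job. We should name the parasail function and credit the gain to Sassy's fit to short, bounded-error searches. The ratio does not automatically extend to longer queries, looser thresholds or affine scoring, and a practical search will add the other strand and loading time.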